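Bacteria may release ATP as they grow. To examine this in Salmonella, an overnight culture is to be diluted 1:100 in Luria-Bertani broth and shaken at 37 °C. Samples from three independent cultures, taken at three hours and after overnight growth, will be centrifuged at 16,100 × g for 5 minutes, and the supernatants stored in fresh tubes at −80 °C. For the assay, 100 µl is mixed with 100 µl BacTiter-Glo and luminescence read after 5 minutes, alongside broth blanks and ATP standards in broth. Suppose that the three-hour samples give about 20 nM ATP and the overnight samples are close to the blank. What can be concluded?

Growing Salmonella cultures contain extracellular ATP, about 20 nM at three hours, and it has largely disappeared after overnight growth.

The broth blanks show that the ATP did not come with the medium, and standards made in broth allow for the medium's effect on luciferase. BacTiter-Glo does lyse bacteria, so any cells left in the supernatant would add their internal ATP to the reading. The question is whether enough could remain. At roughly 2 × 10⁻¹⁸ mol of ATP per cell, 20 nM would require about 10⁷ cells per ml, or around 1% or more of a three-hour culture. Five minutes at 16,100 × g pellets Salmonella efficiently, and a cleanly removed supernatant should retain roughly 0.1% or less, contributing no more than a nanomolar or two. The overnight samples point the same way. Although stationary cells hold less ATP each, those cultures are several times denser, so substantial carryover should have shown up there too. Residual bacteria are therefore an unlikely explanation for the signal.

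The measurement does not distinguish export or leakage from lysis of a small fraction of the cells, but in each case the ATP has passed from the bacteria into the medium. Its level there reflects the balance of release and removal, so ATP accumulates during active growth and is subsequently broken down or consumed faster than it is replaced.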